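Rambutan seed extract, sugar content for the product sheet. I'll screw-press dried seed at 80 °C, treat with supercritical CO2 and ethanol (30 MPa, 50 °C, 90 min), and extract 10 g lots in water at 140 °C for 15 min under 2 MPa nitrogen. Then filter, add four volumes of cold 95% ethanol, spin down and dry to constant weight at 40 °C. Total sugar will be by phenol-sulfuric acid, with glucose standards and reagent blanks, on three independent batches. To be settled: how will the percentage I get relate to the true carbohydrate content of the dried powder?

The percentage will be total carbohydrate expressed as glucose equivalents, which should be a reasonable approximation of the true content, though not an exact mass fraction.

The assay hydrolyses polysaccharides and develops colour from the released sugars, each with its own response. Glucose suits a hot-water extract of a starchy seed, which is likely to be rich in glucan. Any galactose, arabinose or uronic acids will tend to pull the reading down at 490 nm. In the other direction, hydrolysis adds water, so pure glucan theoretically reads about 111% against free glucose. Multiplying by 0.90 converts the result to a glucan basis. Moisture retained after drying at 40 °C counts as powder mass, so a dry-basis figure needs a separate moisture value.

Chain breakage during pressing or CO2 treatment will not upset this relationship. Those steps, at 80 °C and 50 °C, are mild beside the 140 °C extraction, and concentrated sulfuric acid breaks down long and short chains alike. Fragments small enough to stay in the roughly 76% ethanol would lower the yield, but would be absent from both the weighed powder and the assay.

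The product sheet should read "Total sugars: X ± SD g glucose equivalents per 100 g powder (phenol-sulfuric acid method, three batches)."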